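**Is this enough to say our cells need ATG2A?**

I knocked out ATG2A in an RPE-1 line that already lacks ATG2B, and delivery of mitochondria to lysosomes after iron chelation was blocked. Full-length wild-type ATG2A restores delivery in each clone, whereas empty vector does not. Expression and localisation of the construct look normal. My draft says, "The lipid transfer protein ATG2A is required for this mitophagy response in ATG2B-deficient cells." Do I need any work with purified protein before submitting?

**Best answer:** Results like yours arise when deleting a gene removes all of a protein's activities and adding it back restores them together. That shows the protein is needed, which is all your sentence claims.

Trouble starts when someone uses a non-rescuing mutant to single out lipid transfer. Such a mutant might also hold membranes together poorly, even with normal expression and localisation, so its tethering must be measured. You restored wild type and assigned the effect to no particular activity. Submit the sentence as written, without extra biochemistry or a tethering caveat.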